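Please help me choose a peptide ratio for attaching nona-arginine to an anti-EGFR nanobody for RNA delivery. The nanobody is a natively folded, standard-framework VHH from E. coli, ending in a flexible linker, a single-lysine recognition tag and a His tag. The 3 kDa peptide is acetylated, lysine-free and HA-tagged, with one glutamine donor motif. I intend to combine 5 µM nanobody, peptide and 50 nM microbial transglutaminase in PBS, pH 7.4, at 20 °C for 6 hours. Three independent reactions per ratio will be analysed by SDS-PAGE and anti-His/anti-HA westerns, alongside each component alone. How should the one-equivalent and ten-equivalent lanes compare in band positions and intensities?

With one glutamine donor and no free amine, the peptide can attach once and cannot polymerise. Could the nanobody's own lysines accept additional peptides? That would require a flexible, accessible site, and lysines in a folded standard VHH framework are poor transglutaminase substrates. Under these mild conditions, your tag should dominate even with excess peptide.

Both lanes should therefore show one conjugate band at the same position, roughly 3 kDa above the nanobody and positive for both His and HA. One equivalent should leave substantial unshifted, His-only nanobody. Ten should give a stronger conjugate band, little starting material and free peptide near the dye front. Choose ten equivalents and remove the excess.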